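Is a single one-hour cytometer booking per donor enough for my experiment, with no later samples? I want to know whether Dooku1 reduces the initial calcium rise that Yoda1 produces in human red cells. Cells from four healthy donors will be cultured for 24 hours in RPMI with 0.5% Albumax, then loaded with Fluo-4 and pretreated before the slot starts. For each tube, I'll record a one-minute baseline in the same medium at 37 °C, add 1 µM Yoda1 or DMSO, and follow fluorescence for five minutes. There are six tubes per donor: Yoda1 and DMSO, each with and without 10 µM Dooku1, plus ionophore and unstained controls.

Each recorded tube takes one minute of baseline and five of response, so six tubes need at most 36 minutes. Allowing two minutes for each changeover brings the total to 46, and the unstained control needs much less than a full trace. Loading and pretreatment take none of the booking. Yoda1 opens Piezo1 quickly, with calcium rising over seconds to minutes, so later samples would describe recovery and downstream effects outside the question.

The comparison that matters is Yoda1 with and without Dooku1 in the same donor's cells. Both tubes share the 24 hours of culture, so any change in ATP or cell condition applies equally. Albumax may bind some of these hydrophobic compounds, and RPMI contains only about 0.4 mM calcium, but the medium is also shared and the inward calcium gradient remains several thousandfold. Binding could shift apparent potency, which makes the result specific to these nominal doses without creating a false reduction. Haemoglobin attenuates Fluo-4 fluorescence similarly in both tubes, and the ionophore shows whether the dye can respond.

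Dooku1 itself could alter resting calcium or contribute fluorescence, making a subsequent rise look smaller. The design already exposes this, since an effect during pretreatment would appear in the baselines and a continuing one in the Dooku1 plus DMSO trace.

The tubes also differ in how long they wait. The four experimental tubes span about half an hour, and the two Yoda1 tubes can be only minutes apart. Each has its own baseline and a corresponding DMSO trace, so appreciable dye loss or drift would be visible, and slow drift is unlikely to imitate a change in an abrupt response to agonist. Differences between donors are handled by pairing, although four donors will resolve a substantial, consistent reduction better than a subtle one.

One hour per donor is enough, and the experiment can run as described with no later samples.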